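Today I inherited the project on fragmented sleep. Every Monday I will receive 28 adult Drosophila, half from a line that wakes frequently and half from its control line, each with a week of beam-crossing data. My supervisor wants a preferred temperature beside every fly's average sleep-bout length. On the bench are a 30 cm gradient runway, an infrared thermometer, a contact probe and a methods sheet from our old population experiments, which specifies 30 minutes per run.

That sheet was written for populations, whereas my flies go in singly. On its own, a fly needs only about three minutes to settle, and its position then tells me roughly what it would at 10 or 20 minutes.

Following the sheet would cost 14 hours plus handling. Since preferred temperature creeps upward between morning and evening, I would be mixing the hour of testing into any relationship with sleep.

So I'll stabilize the gradient at 18–30°C, put in a fly, keep still for three minutes, and write down one temperature from where it is sitting. Then I'll take it out and verify the gradient. I don't need a camera, as movement isn't the question. If changeovers take a minute, 28 flies need 112 minutes, which fits between two and four o'clock in their subjective afternoon. I'll alternate the lines.

Before starting, I'll check the infrared thermometer against the probe, since bare metal misleads it. The three-minute figure has only a small wild-type basis, so I'll also try spare flies of both lines at 3, 10 and 20 minutes.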